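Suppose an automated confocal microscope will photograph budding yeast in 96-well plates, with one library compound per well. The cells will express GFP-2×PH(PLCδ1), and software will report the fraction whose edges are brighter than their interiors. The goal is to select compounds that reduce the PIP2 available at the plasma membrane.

Give every compound additional wells of yeast expressing myristoylated p110α. The reasoning starts from the image.

Software registers a hit only when probe leaves the edge. Neomycin produces visible loss in partly PIP2-depleted yeast but not normal yeast, so other actives could also be missed. Expressing p110α supplies that depletion but shifts the baseline. Therefore calculate vehicle minus treated labeled fractions within each strain, using live cells and including neomycin and kinase-dead wells.

This difference cannot prove sequestration, since probe competition, leakiness and fragility remain candidate explanations. Send responders to binding and lipid assays.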